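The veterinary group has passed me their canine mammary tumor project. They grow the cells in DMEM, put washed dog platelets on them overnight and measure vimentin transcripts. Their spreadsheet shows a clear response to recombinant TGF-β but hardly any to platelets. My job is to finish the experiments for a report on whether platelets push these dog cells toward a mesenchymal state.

Before blaming the species, I should consider the medium. Its calcium may activate platelets on their way down, wasting the stimulus, and more replicates would only repeat that problem. This mechanism is unproven, so I need my own titration. Just ahead of the platelets, I'll pipette in EGTA spanning zero to 3.5 mM, with half-millimolar steps around 2 mM, which roughly equals DMEM's calcium. Overshooting 3 mM could wipe out induction. My working dose will give the strongest platelet response while buffer controls, TGF-β controls and adhesion stay as they were.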